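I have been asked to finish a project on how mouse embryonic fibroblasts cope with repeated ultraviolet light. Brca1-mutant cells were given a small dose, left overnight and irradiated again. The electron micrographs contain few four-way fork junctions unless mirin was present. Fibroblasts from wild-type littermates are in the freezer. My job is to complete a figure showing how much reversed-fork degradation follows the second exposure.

The small dose the day before catches my eye, because prior damage can raise PRIMPOL repriming. Forks that reprime leave a gap and move on, so there may have been few reversed forks to degrade. Mirin could still raise the count, since MRE11 also acts on the gap-forming pathway and inhibiting it may push forks toward reversal. I cannot get degradation by subtracting one count from the other.

First I need to see whether nascent DNA is being lost. I will label fibers with IdU and then CldU, irradiate at the label change, and measure IdU tracts on two-color fibers under both schedules, with and without mirin. Singly irradiated mutants are my intended positive control. A cisplatin challenge should take off roughly 30%, but I must establish that ultraviolet light gives mirin-sensitive shortening here before trusting a negative result.

Just as important, I will thaw the wild-type cells and count reversed forks after one exposure or two, without mirin. Their protection is intact, so a decrease would point to less formation. Together with the mutants, that makes four samples, and I need good replication because wild-type cells may adapt only weakly.

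In every sample I will score single-stranded gaps within daughter arms, leaving out junction gaps, and confirm them by S1 shortening of fibers. If the old mirin images have fewer gaps, the drug was doing more than protecting arms. Then I will check whether PRIMPOL depletion restores degradation in twice-irradiated mutants, and whether overexpression gives wild-type cells more gaps and less reversal.

The figure can say degradation if mirin rescues both shortened tracts and reversal. Full-length tracts, more gaps and less reversal in wild-type cells would favor suppressed formation, though short resection could escape me. Redirection by mirin is only a hypothesis from a few lines, and the drug might simply keep gaps too small to see.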